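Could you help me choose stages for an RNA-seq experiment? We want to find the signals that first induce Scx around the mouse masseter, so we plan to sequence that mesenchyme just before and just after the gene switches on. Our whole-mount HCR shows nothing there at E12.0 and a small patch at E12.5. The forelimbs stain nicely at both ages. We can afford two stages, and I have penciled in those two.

Sequencing that pair could give you two samples taken after induction, because whole mounts can overlook weak facial Scx. Your forelimb signal does not exclude this, and neither would a stronger probe mix.

Settle the timing first. Freeze unfixed heads from E12.5 backward in half-day steps, section serially through the region, fix on the slides, and repeat the HCR. Find the earliest stage at which adjacent sections exceed no-probe background in several embryos. Sequence that stage and the preceding one, once its sections have proved negative.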